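A carboxylase assay is meant to measure an enzyme's activity by the product that accumulates. In hot cell extract, however, that product can split apart almost as soon as it forms. The detector misses the released acid, and a busy enzyme looks idle.

Veterinary immunologists lose their quarry even in the cold. Neutrophils, short-lived white cells, begin dying within hours in refrigerated cattle blood, so an evening assay understates their morning vigour. In each case, the measurement describes only what survives the handling.

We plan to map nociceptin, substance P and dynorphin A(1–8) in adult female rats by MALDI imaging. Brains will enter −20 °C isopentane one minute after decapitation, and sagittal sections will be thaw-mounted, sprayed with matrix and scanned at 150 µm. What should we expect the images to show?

Notice that nothing separates the targets from the agents that destroy them, or disables those agents. Under such conditions, originals dwindle and breakdown products build up. Our peptides correspond to the vanishing enzyme product, and our freezing bath to the reassuring refrigerator. Peptidases cut until the tissue freezes, and probably again during mounting. Expect weak intact peptides, prominent fragments and quite possibly no nociceptin.

With blood, a tighter timetable is enough. Here, freezing at one minute already loses too much, so the enzymes must be permanently inactivated. Have a conductive stabilizer waiting at 95 °C, and start heating the whole, unfrozen brain within that minute. Complete the structure-preserving program before freezing. You can then expect roughly two to six times the signal for many intact peptides, and detectable nociceptin, with a little flattening and some small voids that won't spoil a 150 µm image.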